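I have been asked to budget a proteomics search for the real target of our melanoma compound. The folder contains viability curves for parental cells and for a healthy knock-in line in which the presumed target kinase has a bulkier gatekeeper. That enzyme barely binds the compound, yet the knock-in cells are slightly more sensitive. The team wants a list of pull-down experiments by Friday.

First I need to know whether the original target was really excluded. Healthy growth could hide a loss of half the kinase's activity if a relative takes over, and a compound hitting that relative could turn resistance into sensitivity. That explanation has thin support, so I will test it.

I will measure both enzymes' phosphorylation of a separate substrate, without drug and normalized to enzyme amount. Then I will titrate both lines with a relative-selective inhibitor and a second target inhibitor that spares the relative and that the mutant resists. If only the first shows knock-in hypersensitivity, our original target remains possible, though unproven.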